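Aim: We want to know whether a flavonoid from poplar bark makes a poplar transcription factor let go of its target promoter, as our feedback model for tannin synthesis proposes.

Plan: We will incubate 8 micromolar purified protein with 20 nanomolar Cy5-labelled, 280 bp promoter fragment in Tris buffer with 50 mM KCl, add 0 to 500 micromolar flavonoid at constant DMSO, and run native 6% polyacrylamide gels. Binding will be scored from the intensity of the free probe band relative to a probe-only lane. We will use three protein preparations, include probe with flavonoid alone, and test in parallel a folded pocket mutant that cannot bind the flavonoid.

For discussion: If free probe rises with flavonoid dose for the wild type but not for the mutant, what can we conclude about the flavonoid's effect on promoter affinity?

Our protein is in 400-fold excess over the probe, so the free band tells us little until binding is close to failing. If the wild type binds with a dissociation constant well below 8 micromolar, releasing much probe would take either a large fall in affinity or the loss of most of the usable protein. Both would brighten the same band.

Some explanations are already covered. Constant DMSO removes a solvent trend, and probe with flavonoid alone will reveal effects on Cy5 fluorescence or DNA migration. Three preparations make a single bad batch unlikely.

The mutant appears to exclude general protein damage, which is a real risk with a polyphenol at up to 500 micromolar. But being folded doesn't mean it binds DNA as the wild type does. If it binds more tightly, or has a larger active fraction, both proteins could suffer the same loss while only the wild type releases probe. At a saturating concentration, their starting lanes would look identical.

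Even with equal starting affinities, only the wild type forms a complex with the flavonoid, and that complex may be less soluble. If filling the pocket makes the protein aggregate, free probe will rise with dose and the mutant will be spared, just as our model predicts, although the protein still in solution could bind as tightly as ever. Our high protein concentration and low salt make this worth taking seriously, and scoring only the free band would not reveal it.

But is the missing probe in a soluble complex to begin with? Those same conditions could make protein and DNA precipitate together before any flavonoid is added. If filling the pocket prevents that, trapped probe would return to the free band with little change in promoter affinity. The mutant would again fail to respond, because this effect also needs the pocket.

So the predicted pattern would not establish weaker affinity. We should image whole lanes, including the wells, and measure free probe, discrete complex, smear and well signal against the probe-only lane, counting any shortfall as missing material. If free probe rises while the discrete complex holds steady and the trapped or missing signal falls, we should suspect solubilization.

We should then measure binding curves in solution for both proteins, with and without flavonoid, after spinning out precipitate and measuring what remains. That also reveals any protein loss caused by the flavonoid or any difference in starting affinity. We will claim release only if the wild type's dissociation constant rises clearly beyond the variation among preparations.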